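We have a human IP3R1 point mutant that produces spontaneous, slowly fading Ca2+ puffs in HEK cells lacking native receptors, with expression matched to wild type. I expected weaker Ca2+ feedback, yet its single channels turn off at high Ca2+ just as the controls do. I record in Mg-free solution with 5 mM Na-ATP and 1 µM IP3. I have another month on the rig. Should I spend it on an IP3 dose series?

Spend it on lower ATP. Your pipette saturates the receptor with free ATP, whereas most ATP in cells is bound to Mg2+. Saturation can erase an inhibition defect entirely, and more IP3 does not bring it back.

1. Record both genotypes with 100 µM Na-ATP, near the 150 µM EC50, keeping 1 µM IP3 and no Mg2+. Expect similar peak activity, reached at higher Ca2+.
2. Try 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, going higher if needed. Put most replicates on the wild-type descent.
3. Run 5 mM ATP as the companion condition. Use a suitable chelator, and recalculate and measure free Ca2+ for each solution, since ATP binds it.
4. Fit each limb with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), where Po is open probability, A1 and A2 are plateaus, K is the midpoint and p is the slope.

A higher descending limb with unchanged activation supports weakened inhibition. Confirm it at 10 µM IP3, and verify closure without IP3. This advice rests on few recordings of one site, so let your two ATP series decide.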